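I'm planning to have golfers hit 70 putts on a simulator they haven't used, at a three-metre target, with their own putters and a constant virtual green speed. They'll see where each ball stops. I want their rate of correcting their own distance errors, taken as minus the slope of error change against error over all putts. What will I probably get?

Best answer: Your slope lumps together getting used to a system and performing on it, and lumping hides what each component does. Vision researchers meet this when a neuron's summed response conceals the differing shapes of its inputs.

Your golfers will probably start consistently long or short. In cursor tasks, such errors dominate and lower the rate, so I'd suspect a low figure that mostly reflects learning the green.

Use each golfer's steady-state putts instead. Beginning with the last ten, add earlier putts singly, calculating a robust mean error each time. Pick the window with the narrowest 95% confidence interval, make sure it is level near zero, and fit your slope robustly there, with an intercept. A higher rate than the 70-putt one would bear out the suspicion.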